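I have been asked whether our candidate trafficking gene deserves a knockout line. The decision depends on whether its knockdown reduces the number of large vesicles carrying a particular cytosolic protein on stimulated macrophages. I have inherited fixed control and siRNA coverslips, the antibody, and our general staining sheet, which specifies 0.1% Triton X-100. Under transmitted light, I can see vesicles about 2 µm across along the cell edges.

I need those vesicles to survive staining before I can judge the gene. Fixation holds their lipids poorly, and a mere 0.004% Triton with 0.01% SDS can release them. Following our sheet could leave both groups nearly bare, and I might discard a good candidate.

First I will count vesicles per cell in transmitted light. Then I will combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS, giving 0.0015% SDS and 0.0006% Triton. Every coverslip gets 8 minutes at room temperature and a single careful PBS wash. My block, antibodies and later rinses will contain no detergent.

I should still expect to lose around half, so I will recount in transmitted light and divide by the starting count for each group. Poorer retention after knockdown could masquerade as reduced secretion.

Support for the recipe is narrow, so I also need internal signal above isotype and no-detergent controls. I will recommend the knockout if a reproducible decrease remains that retention cannot explain, and label my counts as minimums.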